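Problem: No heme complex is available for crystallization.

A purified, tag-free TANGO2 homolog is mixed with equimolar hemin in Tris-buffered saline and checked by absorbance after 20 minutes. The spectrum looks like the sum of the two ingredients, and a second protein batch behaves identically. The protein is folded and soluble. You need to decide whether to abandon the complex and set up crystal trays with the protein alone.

Follow loading for six hours, with and without 5 mM fresh DTT, before abandoning the complex. Ferric hemin may need over four hours to produce a Soret band with these proteins, and reductant can speed and strengthen it. Use 10 µM each of protein and hemin, shielded from light at 20 °C. Scan hourly, subtracting equally aged, buffer-corrected hemin-only and protein-only controls, because DTT itself affects heme. Choose your loading conditions from the plateau near 412 nm. Timing is poorly established beyond one bacterial homolog, so check each new protein.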